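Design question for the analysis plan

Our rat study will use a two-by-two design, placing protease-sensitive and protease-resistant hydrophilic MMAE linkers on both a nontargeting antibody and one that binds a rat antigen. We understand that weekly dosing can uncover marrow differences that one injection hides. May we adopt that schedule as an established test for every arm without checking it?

The schedule needs checking in the targeted arms. Late separation is known for one stereoisomer pair on a nontargeting antibody in female Sprague-Dawley rats, and target binding can alter distribution and exposure.

Because similar early counts would settle nothing, all conjugates will be given intravenously at 10 mg/kg on days 1, 8, 15 and 22, alongside vehicle. We will compare antibody exposure, blood counts on days 23 and 29, and day 29 marrow histology separately for each antibody. The nontargeting pair will be our reference, and the targeted pair will test whether the separation carries over.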